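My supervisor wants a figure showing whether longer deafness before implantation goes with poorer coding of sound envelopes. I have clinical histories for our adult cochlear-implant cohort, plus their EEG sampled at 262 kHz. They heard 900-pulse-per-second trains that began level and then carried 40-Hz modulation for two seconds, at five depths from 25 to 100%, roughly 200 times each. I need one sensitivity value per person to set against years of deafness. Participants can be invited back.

The figure depends on what I use for that value. Thresholds fitted to the cortical change response would mostly be inflated or missing, because it seldom survives below full depth even where encoding does. I might end up plotting who has a large evoked potential. I will derive the value from the 40-Hz steady-state response during the modulation already recorded.

Residual implant artifact would make someone look highly sensitive, so nobody enters the plot without a latency check. That means a return visit for about five minutes of full-depth stimulation at each of 34, 37, 40 and 43 Hz.

For both visits, I use the far-side mastoid referenced to Cz, verify that successive pulse artifacts do not overlap, and interpolate linearly from 0.1 ms before each onset to 0.9 ms after, ahead of filtering. Latency in seconds is the regression slope of unwrapped phase lag, in degrees per hertz, over 360. I am looking for 30–50 ms, with phase similar across depths and not fixed at 0° or 180°. People with near-zero delays are counted separately as unmeasurable.

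For each remaining person and depth, I extract whole-cycle, two-second segments and remove the worst 5% by peak-to-peak size. The N complex Fourier coefficients at 40 Hz give a real-and-imaginary mean vector m and covariance S. I calculate T² = N·mᵀS⁻¹m, convert it to F = (N−2)T²/[2(N−1)], and require p < 0.05 on 2 and N−2 degrees of freedom, checking agreement in a random split.

The plotted value is the shallowest significant depth, drawn as an upper bound and flagged if a deeper one failed. People without responses stay undetermined, and amplitude changes too little to justify extrapolation. I will also plot noise, SD/√N, against years of deafness, since noisier recordings could create a false trend.

Support for this measure is limited to one manufacturer and an apical electrode. Any claim about what people hear would need behavioral thresholds too.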